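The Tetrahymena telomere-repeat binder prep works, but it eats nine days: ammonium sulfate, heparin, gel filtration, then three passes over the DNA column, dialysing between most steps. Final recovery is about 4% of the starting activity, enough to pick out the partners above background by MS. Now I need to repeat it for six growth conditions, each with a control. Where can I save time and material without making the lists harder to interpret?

I'd cut this to heparin and one DNA step, about two days, since quantitative MS needs reproducible enrichment more than purity.

- Drop gel filtration, and ammonium sulfate unless you need it to reduce volume. Keep heparin to cut background.
- Replace dialysis with dilution to binding salt or desalting columns.
- Split each heparin pool between telomeric and scrambled-repeat magnetic beads, with competitor DNA, and process them in parallel.
- Spend the savings on three biological replicates, spreading conditions across batches.

First test the short version on a fifth of your usual material, tracking activity and checking that your known partners still stand out. If they don't, try putting the scrambled-bead supernatant on fresh telomeric beads, and vice versa, and comparing those eluates. The extra hour preclears both samples and depletes the binder from the control. If scrambled beads also remove activity, or background persists, restore a second DNA pass for all samples. Compare partners relative to the recovered binder, so that yield differences don't look like biology.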